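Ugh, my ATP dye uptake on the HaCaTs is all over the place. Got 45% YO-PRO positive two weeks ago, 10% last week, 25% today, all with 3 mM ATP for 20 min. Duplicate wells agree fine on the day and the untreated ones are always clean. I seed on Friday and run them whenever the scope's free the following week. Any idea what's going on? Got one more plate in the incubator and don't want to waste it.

My bet is culture age. Seeding on Friday and running on any weekday gives three to seven days of growth, and HaCaTs change with confluence and start differentiating, which can shift their P2X7 response. Tight duplicates fit that. Before touching the last plate, match your three results to days since seeding and confluence in the saved images.

If those don't line up, there are two other suspects:

- The ATP may vary. Use single-use frozen aliquots of 100 mM stock adjusted to pH 7.4, since unneutralised ATP can acidify the buffer at 3 mM.
- Buffer or temperature may be drifting. Calcium and magnesium reduce the active free ATP, so rinse off the medium, use one batch of low-divalent saline and hold it at 37°C.

Book the scope now to catch this plate near the confluence of your 45% run, or 70 to 80% if you can't tell. Compare fresh and old ATP at 3 mM for 20 minutes, alongside untreated wells and ATP with 10 µM A-438079. Add Hoechst for total counts and density. If both stocks agree, you can stop blaming the ATP.

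From then on, fix the seeding number, feeding schedule and assay day. If scope time stays unpredictable, seed three densities each Friday, which also tests the confluence explanation directly.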